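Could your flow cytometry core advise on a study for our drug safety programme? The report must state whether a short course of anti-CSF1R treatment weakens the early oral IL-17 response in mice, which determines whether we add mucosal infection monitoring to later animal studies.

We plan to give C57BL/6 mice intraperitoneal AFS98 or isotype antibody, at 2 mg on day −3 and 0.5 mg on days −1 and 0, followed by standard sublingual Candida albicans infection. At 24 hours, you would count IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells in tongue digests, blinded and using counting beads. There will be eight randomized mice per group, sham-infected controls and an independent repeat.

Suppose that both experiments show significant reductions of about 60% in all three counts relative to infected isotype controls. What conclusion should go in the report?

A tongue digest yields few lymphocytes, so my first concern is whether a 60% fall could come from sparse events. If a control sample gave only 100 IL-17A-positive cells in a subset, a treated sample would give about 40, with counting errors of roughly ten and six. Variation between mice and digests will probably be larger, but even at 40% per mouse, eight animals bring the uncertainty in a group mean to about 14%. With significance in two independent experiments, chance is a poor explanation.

I next ask whether you need to know which cells the antibody actually removes from the tongue. You would if the report blamed macrophages or dendritic cells, because this design measures neither, and depletion in one organ need not predict depletion in another. Your question, however, is whether the treatment weakens the response. Randomized groups given the same infection and the same load of AFS98 or isotype answer that whichever cells lie in between.

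Bead-based counts avoid distortion from changes in other leukocytes, blinding protects the gating, and the sham groups show how much of the signal infection induces. You also need no proof of impaired fungal clearance, since susceptibility is what the later monitoring would look for.

I would run the study as planned and, given those results, report that this AFS98 regimen weakens the early oral IL-17A response to Candida, reducing all three producing populations by about 60% at 24 hours. Leave the responsible cell type unassigned, and add mucosal infection monitoring to the later studies.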